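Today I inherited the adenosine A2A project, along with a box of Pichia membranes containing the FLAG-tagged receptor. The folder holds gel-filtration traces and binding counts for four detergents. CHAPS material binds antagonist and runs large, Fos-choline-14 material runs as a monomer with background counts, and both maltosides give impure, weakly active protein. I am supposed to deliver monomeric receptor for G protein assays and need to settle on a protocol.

Most people would first try plenty of gentle CHAPS with a dash of Fos-choline-14, tapering the harsher detergent during purification. The pairing makes sense, but a four- to fivefold excess of CHAPS brings oligomers back. I need Fos-choline-14 to supply the micelles, so it must match or exceed CHAPS by weight through the last column. CHAPS can protect binding at 0.1%, far below its critical micelle concentration of roughly 0.5%.

My base buffer will be 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM antagonist, with cholesteryl hemisuccinate at one tenth of the detergent weight. I will extract membranes at 2 mg/mL protein in 0.25% Fos-choline-14, 0.1% CHAPS and 1 mM PMSF for five minutes at room temperature, then spin at 100,000 × g for 45 minutes. The anti-FLAG and size-exclusion columns both get 0.1% of each detergent.

I will pool the monomers and check their size by negative-stain electron microscopy, because oligomers can also look uniform and bind ligand. For saturation binding, I will dilute into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate and precipitate with gamma globulin and PEG before filtering. Bmax in pmol/mg times mass in kDa, divided by one million, gives the apparent active fraction, which may be only a tenth.

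The recipe rests on melatonin receptor MT1 and few mixtures, so it may need tuning. If so, I will fix Fos-choline-14 and find the lowest CHAPS concentration that keeps the monomers binding.

Finally, I will compare affinities with mammalian membranes, since yeast membrane values often run much weaker, and test agonist-driven nucleotide exchange in nanodiscs against empty discs.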